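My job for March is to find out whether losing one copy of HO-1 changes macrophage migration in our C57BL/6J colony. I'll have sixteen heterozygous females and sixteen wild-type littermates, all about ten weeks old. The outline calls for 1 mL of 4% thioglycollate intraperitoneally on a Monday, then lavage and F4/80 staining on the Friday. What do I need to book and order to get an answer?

Most people would simply compare Friday's totals. But in these heterozygotes the totals come out normal even though the macrophages move less in a transwell.

So on Friday I'll inject half of each genotype intraperitoneally with 1.25 µg LPS in 250 µL, give the rest PBS, and lavage after four hours. I expect a substantial drop in wild types and no clear one in heterozygotes, and I'll test the difference between those drops directly. However that turns out, cells from the PBS mice go into transwells, with and without MCP-1. I'm ordering LPS and inserts today.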